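Does your readout reach as far as your conclusion? Users who rank blood donors by an early phosphorylation signal in B cells can overrate the response to IL-13. A clipped form of the receptor fires that signal while damping what follows, so cells that impress at thirty minutes may do little overnight.

Users imaging ageing, poorly flying fruit flies face a related problem. The standard nerve stain outlines membrane regardless of whether its synapses are intact, so deteriorating nerves can look unchanged or even larger. Each assay records something necessary for success, and is blind to a further requirement.

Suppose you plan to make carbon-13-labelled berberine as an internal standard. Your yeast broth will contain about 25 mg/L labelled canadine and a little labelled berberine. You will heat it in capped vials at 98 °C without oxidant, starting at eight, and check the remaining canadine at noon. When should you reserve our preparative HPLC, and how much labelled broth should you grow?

Both answers hang on that noon check, which has the limitation of the phosphorylation signal and the membrane stain. Canadine disappears as soon as oxidation starts, but berberine appears only after four electrons have been removed. By noon the reaction can look nearly complete, with much of your expensive label probably held in intermediates. An afternoon purification would send that material to waste and persuade you to grow far too much broth. For the cells and flies, a better assay only reveals the defect. Here you can also recover much of the shortfall, because 36 hours of heating can give about four times the four-hour product.

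Please reserve provisionally for the third morning. First heat unlabelled broth in the same vials with the same headspace, submitting replicates from 0, 4, 12, 24, 36 and 48 hours. Confirm the booking once you know when berberine plateaus. Net yields span about a third to 80%, so scale your culture from that pilot, counting preexisting berberine separately from what heating adds.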